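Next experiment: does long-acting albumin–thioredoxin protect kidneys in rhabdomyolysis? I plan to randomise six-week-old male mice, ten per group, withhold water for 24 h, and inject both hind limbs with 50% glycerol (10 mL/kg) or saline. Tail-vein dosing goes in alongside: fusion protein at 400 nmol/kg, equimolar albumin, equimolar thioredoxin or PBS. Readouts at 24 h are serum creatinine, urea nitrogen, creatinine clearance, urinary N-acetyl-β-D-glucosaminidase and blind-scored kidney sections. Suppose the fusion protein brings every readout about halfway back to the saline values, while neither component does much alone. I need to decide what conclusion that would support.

Glycerol injures the kidney indirectly: damaged muscle releases myoglobin and sequesters fluid, causing renal vasoconstriction, casts and haem-driven oxidative injury. A treatment given at the same time could therefore improve every renal readout by reducing the muscle damage. To explain a halfway recovery, however, it would have to spare enough muscle to cut the myoglobin load substantially. A large depot of 50% glycerol destroys fibres rapidly by direct osmotic and chemical action, which a circulating redox protein is poorly placed to prevent. Some reduction in secondary muscle injury is possible, but the sustained oxidative and inflammatory injury in the kidney is the likelier target. Creatine kinase in the serum already being collected would give a useful, if partial, check.

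Another possibility is that the carrier helps by expanding plasma volume or scavenging oxidants. The dose corresponds to roughly 27 mg/kg of albumin, only about 1–2% of the circulating pool, and the equimolar albumin group tests this directly. Serum creatinine can also reflect release from muscle, but parallel improvements in clearance, urinary enzyme and histology could not be explained by altered creatinine production alone.

The result would support the conclusion that the fusion protein, given at the time of insult, partially protects male mice against glycerol-induced acute kidney injury at 24 hours and outperforms either component at the same molar dose. This fits prolonged thioredoxin exposure, since free thioredoxin is cleared rapidly. The precise site and mechanism of action, and any benefit once injury is established, would remain separate questions.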